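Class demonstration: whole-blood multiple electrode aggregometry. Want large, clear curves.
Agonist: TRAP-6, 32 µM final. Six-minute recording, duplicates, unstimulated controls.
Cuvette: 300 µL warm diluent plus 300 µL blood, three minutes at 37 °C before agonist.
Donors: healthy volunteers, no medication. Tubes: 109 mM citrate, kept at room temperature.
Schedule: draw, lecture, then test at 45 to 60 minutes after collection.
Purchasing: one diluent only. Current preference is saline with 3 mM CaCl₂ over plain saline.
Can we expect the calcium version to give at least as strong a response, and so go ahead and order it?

Blood collected at the usual nine-to-one ratio into 109 mM citrate contains about 11 mM citrate, falling to roughly 5.5 mM after equal dilution. The calcium diluent adds 1.5 mM calcium to the cuvette, on top of perhaps 0.6 mM from the blood itself. Citrate therefore remains in clear excess, and the addition amounts to partial recalcification.

Which way should that move the curve? Citrate lowers free calcium, which platelets need for sustained activation and for integrin-mediated fibrinogen binding. Plain saline leaves it low, whereas the calcium version restores some. That should support attachment and aggregate growth on the electrodes. TRAP-6 at 32 µM is a strong stimulus, so the improvement may be modest, but there is little reason to expect a loss.

Could the added calcium start clotting and consume platelets before the agonist arrives? That would be a concern with full recalcification. Here, the excess citrate should keep free calcium too low for appreciable coagulation during three minutes of warming and six of recording. The unstimulated controls would also show any spontaneous rise in impedance.

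Does anything else differ between the diluents that the electrodes could sense? The extra salt changes conductivity and osmolarity only slightly against the saline background, and the instrument follows the change from baseline. Dilution and temperature are identical. Very low calcium can enhance thromboxane-dependent secondary aggregation with weak agonists such as ADP, but strong direct stimulation of PAR-1 depends little on that effect. TRAP-6 also needs no thrombin generation to work.

As for the lecture, 45 to 60 minutes at room temperature is within the normal testing window, and the wait applies equally to either diluent. Healthy, unmedicated donors should respond well, although their curves will vary in size.

It is reasonable to expect a response at least as strong as with plain saline, allowing for ordinary scatter between duplicates. Order the saline with 3 mM CaCl₂.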